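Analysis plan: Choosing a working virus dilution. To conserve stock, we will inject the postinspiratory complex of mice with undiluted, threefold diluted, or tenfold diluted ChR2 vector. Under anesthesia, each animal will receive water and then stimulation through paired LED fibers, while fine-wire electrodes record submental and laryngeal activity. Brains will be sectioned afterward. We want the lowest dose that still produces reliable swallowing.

Doses will be ranked by correctly sequenced swallows. Dilution may leave expression sparse and asymmetric, which can activate both muscles in reverse order. A simple coincidence detector could therefore endorse an inadequate dose.

We will deliver five pulse lengths from 40 to 200 ms throughout the respiratory cycle. Lag will be the laryngeal peak time minus the submental peak time. Burst duration will be regressed on pulse length by animal and response pattern.

Swallows must show positive lag, persistence beyond brief pulses, and a slope near zero. Clear dual bursts with negative lag that remain within the pulse and stretch with it will be classed as atypical mixed responses. Remaining trials will be classed as predominantly laryngeal or unresponsive, with doubtful cases flagged. Water trials will validate timing only, since optical swallows can be smaller.

Each dose will have separate swallow and atypical rates, with affected mice listed individually. Because the proposed cause is weakly established, we will compare responses with blinded cell totals and left-right imbalance, without imposing a minimum count.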